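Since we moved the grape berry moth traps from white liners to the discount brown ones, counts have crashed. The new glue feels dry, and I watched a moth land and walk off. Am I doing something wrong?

No, the liners are almost certainly at fault. A moth that lands and walks off has been attracted successfully, and the glue has failed to hold it. Brown could also affect how many approach, but I'd fix the glue first. Some good dry-film adhesives feel much less gooey than the traditional kind, so the escape is better evidence than the feel.

Here is what I'd do:

1. Check that there's no protective film left on the liners and that the coated side faces up. Then try one fresh from the pack. If it grips well, the ones outside are probably losing tack to dust or weather. If it doesn't, the batch is poor or old.

2. Put the white liners back in every trap now. If you can't get any quickly, spread a thin, even coat of insect trapping adhesive, such as Tangle-Trap, on white card cut to fit, or on the brown liners.

3. If you want confirmation, run three or four pairs of white and brown liners for a week or two during a flight, with lures of the same age, at least 30 m apart, swapping positions halfway. Add recoated brown liners to see whether color matters too. The results, with the lot number, should support a refund request.

4. If the white liners also stay empty, replace any overdue lures and check your degree-day model. You may be between flights, and grape berry moth catches often fall after the first generation even where damage continues.

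Mark all counts since the switch as unreliable, and don't use them to skip a spray or set a biofix. Time treatments from degree days after wild grape bloom, following your regional guidance, and inspect about 100 clusters along wooded edges this week for webbing, stings and entry holes, in case you missed a flight.

Keep spare liners sealed somewhere cool, and change those in the traps whenever dust or scales dull the surface.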